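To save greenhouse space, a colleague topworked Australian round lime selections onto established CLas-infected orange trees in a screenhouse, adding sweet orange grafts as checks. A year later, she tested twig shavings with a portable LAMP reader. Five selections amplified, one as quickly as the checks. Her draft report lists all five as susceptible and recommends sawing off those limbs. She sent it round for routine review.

The limbs should stay for now. Each is connected to a large infected tree that probably delivers bacteria into its phloem. LAMP, like qPCR, detects DNA without showing that cells are alive or multiplied locally. Twigs can be positive to the tip, sometimes strongly, on scions that have negative leaves and transmit nothing, so even the fastest reaction is inconclusive.

She should confirm infection in each supporting tree, then gather three kinds of evidence from selections and checks alike. The first is repeated testing of midribs and flush, preferably across two years. The second is transmission: two apical budsticks of 3–5 cm go onto healthy sweet orange, which is tip-pruned after three months and leaf-tested one and two years after grafting. The third, done last, is testing new leaves 30 days after shortening each scion to 5 cm above its union.

Only repeatable leaf infection or transmission resembling the checks warrants removal. Negatives count when the checks become positive. Evidence for this approach comes from a narrow greenhouse base, so she should verify negative LAMP results by qPCR and continue monitoring.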